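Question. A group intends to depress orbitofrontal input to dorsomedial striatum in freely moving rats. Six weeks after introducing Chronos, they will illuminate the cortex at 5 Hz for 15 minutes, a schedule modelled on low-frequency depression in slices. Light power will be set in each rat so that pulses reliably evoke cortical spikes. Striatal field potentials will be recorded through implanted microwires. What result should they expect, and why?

Model answer. One might fear that too little light will reach the cells in a larger brain, but power is being set by evoked spiking. The weaker link is that the forecast crosses from excised tissue to a behaving animal. Delivering the same input to a system in a different state does not guarantee the same lasting outcome. Some procedures carry over intact, and others lose practically all their effect.

Here the neurons could follow every pulse and still leave the striatal response as it was. Expecting slice-sized depression may then greatly overstate the change, and any downward drift could be mistaken for success.

The nearest guide is the same pathway in awake mice, where modest evidence indicates that 5 Hz and theta-burst have no appreciable effect, whereas five minutes of 60 Hz produces strong depression. Yet other laboratories do weaken other pathways with 1 Hz terminal stimulation, and why results differ is unknown. For rats, little or no change is thus a reasonable suspicion, which only a direct test can settle.

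The group should compare 5 Hz, five minutes of 60 Hz, and time-matched controls receiving test pulses alone. They should probe at 0.2 Hz for 30 minutes before and after, normalise each rat to its baseline, and subtract the controls' change. They should rely on 5 Hz only if that difference, with its confidence interval across rats, shows a useful depression.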